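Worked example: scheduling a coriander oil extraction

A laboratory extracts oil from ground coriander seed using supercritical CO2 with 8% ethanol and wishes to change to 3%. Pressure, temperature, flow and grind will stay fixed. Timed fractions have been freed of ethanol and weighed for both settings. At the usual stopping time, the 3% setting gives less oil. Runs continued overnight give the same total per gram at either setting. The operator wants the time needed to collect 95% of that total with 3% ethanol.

Trading time for modifier can fail when the weaker fluid levels off at a lower yield, because a model with one fixed extractable amount then promises product that extra time does not deliver. Here the overnight totals agree. The curves have been seen to converge, so the ordinary calculation with one plateau and two rates is appropriate.

1. Sum the fractions from each run and divide by the seed mass to obtain the cumulative yield Y.
2. Convert each collection time to a solvent-to-feed ratio, F = flow × time / seed mass.
3. Set the plateau A to the common overnight total.
4. Fit Y = A × (1 − exp(−kF)), allowing a different rate constant k for each ethanol level. Inspect the residuals as in any fit. If the exponential describes the points poorly, read the required F directly from the measured curve.
5. Solve for 95% recovery using the rate constant for 3% ethanol. This gives F = −ln(0.05)/k, or almost exactly 3/k.
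6. Convert back with time = F × seed mass / flow. If the new rate constant is half the old one, for instance, reaching the same recovery takes twice as long.
7. Run a batch for the calculated time and weigh the oil to confirm the schedule.
8. Compare the total ethanol, CO2 and instrument time per batch, since a longer run uses up part of the saving from a lower ethanol percentage.

The laboratory can adopt the longer run if these costs are acceptable. The conclusion applies to this seed at these settings. Experience with other materials is mixed, so anyone changing the feed or weakening the fluid further should check again that the totals agree.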